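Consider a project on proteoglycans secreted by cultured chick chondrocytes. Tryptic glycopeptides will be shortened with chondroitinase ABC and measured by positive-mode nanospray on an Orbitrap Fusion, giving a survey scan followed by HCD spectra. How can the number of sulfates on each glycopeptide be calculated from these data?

Each ion is sprayed, weighed and then fragmented. Spraying removes limited sulfate here, while HCD removes much, so fragments identify the peptide but undercount sulfate.

The neutral precursor mass M comprises peptide mass P, a hexasaccharide, k further disaccharides and s sulfates. Therefore:

s = (M − P − 993.2809 − 379.1115k) / 79.9568

Choose whole numbers fitting M within 10 ppm, then subtract any phosphate. Source loss can only lower s, making it a minimum until checked. Overlay precursors one sulfate apart, accept s if the lighter is minor or elutes separately, and otherwise retest with softer source settings.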